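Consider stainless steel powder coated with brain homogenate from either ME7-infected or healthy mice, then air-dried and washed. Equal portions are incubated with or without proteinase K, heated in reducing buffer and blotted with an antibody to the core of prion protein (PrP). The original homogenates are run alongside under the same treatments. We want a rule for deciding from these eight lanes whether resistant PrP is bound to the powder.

A hasty verdict of "no downshift, so no resistant PrP" could label contaminated powder clean. To see why, separate what a band reports.

Its presence means that protein carrying the antibody's epitope survived. Its position reports how much was cut away. In suspension, the two go together, because the enzyme removes the exposed end of disease-associated PrP and leaves a core 6–8 kDa lighter.

On steel, survival can occur without visible trimming, giving weaker bands at the starting position. Position therefore cannot be a requirement.

Survival alone still has two rival explanations. The enzyme might be inactive, which is excluded if healthy homogenate clears and infected homogenate shifts. Or steel might protect any PrP, which is excluded if healthy-coated powder goes from a strong signal to none. If it does not, titrate the enzyme until it does.

The rule follows: when both powders start with PrP and those controls pass, signal persisting on infected powder is resistant, shifted or not.

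Shielding of cleavage sites is an unproven explanation, and the pattern's generality is unknown. An N-terminal antibody could check whether your survivors are full-length.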